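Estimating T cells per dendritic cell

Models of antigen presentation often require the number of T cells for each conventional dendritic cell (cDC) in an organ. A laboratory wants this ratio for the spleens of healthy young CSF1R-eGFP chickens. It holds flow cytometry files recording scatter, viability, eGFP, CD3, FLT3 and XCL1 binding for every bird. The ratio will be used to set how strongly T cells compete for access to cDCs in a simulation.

About a fifth of splenic cDCs in these birds are eGFP-negative or low, although their surface CSF1R matches that of the remainder. A denominator drawn from green cells is therefore only about 0.8 of its proper size. This inflates the ratio by about a quarter, and the simulation would exaggerate competition.

Build both counts from the same live singlet population, with no reporter gate above it. Dead cells must be excluded because they bind XCL1 without its receptor, XCR1. Display FLT3 against XCL1 binding, place the XCR1 limit with a fluorescence-minus-one control, and enclose the distinct FLT3-high XCR1-positive cluster. Count CD3-positive cells separately, and calculate the ratio for each bird.

T cells per cDC = CD3-positive events ÷ FLT3-high XCR1-positive events.

Before passing the value to the model, inspect eGFP inside the cDC gate. A dim or negative minority should be present, and its absence suggests an earlier eGFP gate or acquisition threshold. The size of this minority is not well established across ages or lines, so regate the original files instead of rescaling old ratios.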